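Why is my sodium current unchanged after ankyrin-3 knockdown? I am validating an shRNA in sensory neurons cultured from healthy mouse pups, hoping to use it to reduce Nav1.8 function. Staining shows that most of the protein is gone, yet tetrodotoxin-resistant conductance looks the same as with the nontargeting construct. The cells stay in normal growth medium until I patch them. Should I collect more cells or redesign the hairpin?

Try sensitizing the neurons first. Removing ankyrin-3 lowers Nav1.8 conductance in sensitized or injured cells but barely affects resting ones, so more of the same recordings are unlikely to help. Once knockdown is established, give both groups 250 µM 8-Br-cAMP for 30 minutes at 37°C, and patch immediately, keeping delays equal. Compare stimulated knockdown cells with stimulated nontargeting cells. The evidence is limited, so include unstimulated controls and confirm that cAMP raises conductance in your mouse neurons. Until it does, an unchanged current is no reason to discard your hairpin.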